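An antibody stripped of its sugars is meant to show how much killing occurs when it cannot recruit immune cells. At high doses it can still recruit sensitive natural killer cells, possibly through many weak contacts or traces of intact antibody.

An adrenaline receptor with an "uncoupling" mutation can likewise give a substantial calcium signal, probably because overexpression and amplification let a few surface receptors go a long way. Each modification reduces a function that the experimenter believes abolished.

**Exercise.**

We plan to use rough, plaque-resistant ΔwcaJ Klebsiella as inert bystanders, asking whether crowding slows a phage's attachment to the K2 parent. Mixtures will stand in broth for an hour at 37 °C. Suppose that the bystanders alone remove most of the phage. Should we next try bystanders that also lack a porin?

**Solution.** That assumes that the capsule deletion, unlike the antibody and receptor changes, leaves nothing behind. Abundant cells and a long wait could magnify a remnant, sending you after an irrelevant protein.

Rough mutants, ΔwcaJ included, can carry high-molecular-weight polysaccharide and adsorb most phage within an hour, although others of identical appearance barely bind. The link is correlational and findings vary among labs, so test it first.

Compare the parent and at least two capsule mutants at matched density, sampling the mutants after 10 and 60 minutes and stopping any mixture containing the parent before progeny emerge. Examine polysaccharide from equal cell numbers on an alcian blue gel. If binding tracks large polymer, switch to a nonbinding mutant. Turn to double mutants if binding persists without detectable polymer.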